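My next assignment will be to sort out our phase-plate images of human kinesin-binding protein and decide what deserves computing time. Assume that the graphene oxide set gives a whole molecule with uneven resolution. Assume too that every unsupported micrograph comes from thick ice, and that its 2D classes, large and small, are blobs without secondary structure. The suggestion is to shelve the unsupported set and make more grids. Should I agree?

I would normally be slow to shelve unsupported data on this protein. In thin ice, the crisp but partial classes conceal an intact minority with views that graphene oxide rarely provides. Taking out the partial classes and reclassifying in 2D with more classes brings that minority out.

Here, though, all the ice is thick and no class shows helices. Thick ice gives unusable classes for this protein. I could not even identify the partial classes to remove, let alone select sharp, complete ones. Whether or not whole molecules are present, these images will not let me use them.

The suggestion is therefore sound. I will keep the graphene oxide particles, prepare holey gold grids at 0.3 mg/ml and adjust the blotting to get thin ice. I will screen for classes with visible helices before collecting a full untilted set, which I can then sort for intact particles to merge. The thick-ice movies go into the archive with no further processing.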